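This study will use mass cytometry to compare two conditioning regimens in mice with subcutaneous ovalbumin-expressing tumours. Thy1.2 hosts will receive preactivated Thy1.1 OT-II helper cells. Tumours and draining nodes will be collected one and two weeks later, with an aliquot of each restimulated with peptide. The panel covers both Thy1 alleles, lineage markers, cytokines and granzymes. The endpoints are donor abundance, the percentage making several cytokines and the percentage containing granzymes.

**Primary population.** Donors will be all live, single Thy1.1-positive events. No CD4 gate or selection of CD4 clusters will precede this definition.

**Rationale.** In cyclophosphamide-treated mice with melanoma lung metastases, many transferred SMARTA cells are CD4-negative after a week. That subset co-produces cytokines less often at one week and expresses granzymes more often at about two. Selecting on CD4 there lowers donor counts, inflates polyfunctionality and conceals cytotoxic potential. It is unknown whether OT-II cells in subcutaneous tumours behave alike, so we will measure the negative fraction in both arms.

**Procedure.**

1. We will document the purity and CD4 profile of each infused batch. Harvested suspensions will undergo no CD4 enrichment.
2. Tumour-bearing mice given no cells will set the Thy1.1 threshold.
3. Once the donor population is fixed, we will divide it by CD4. Subset proportions will come from unstimulated aliquots, separately for each arm, tissue and week.
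4. Splenocytes will be stained with and without the tumour digestion treatment to detect enzymatic removal of CD4.
5. CD4-negative donors will be checked for TCRβ, for a response to ovalbumin peptide and for absence of CD8, B-cell, NK, myeloid and erythroid markers. A separate aliquot will be stained for CD4 after permeabilisation.
6. We will score IFN-γ with TNF-α or IL-2, and granzymes A and B, in total donors and each subset.

**Interpretation.** The identity checks cannot separate loss of CD4 from expansion of negative cells present at infusion, so we will make no claim about origin. Granzyme staining will not be presented as proof of tumour killing.

**Reporting rule.** Where the negative fraction is negligible in both arms, we will note that CD4 gating makes little difference for that tissue and week. Everywhere else, the regimens will be compared on total donors, with both subsets shown alongside.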